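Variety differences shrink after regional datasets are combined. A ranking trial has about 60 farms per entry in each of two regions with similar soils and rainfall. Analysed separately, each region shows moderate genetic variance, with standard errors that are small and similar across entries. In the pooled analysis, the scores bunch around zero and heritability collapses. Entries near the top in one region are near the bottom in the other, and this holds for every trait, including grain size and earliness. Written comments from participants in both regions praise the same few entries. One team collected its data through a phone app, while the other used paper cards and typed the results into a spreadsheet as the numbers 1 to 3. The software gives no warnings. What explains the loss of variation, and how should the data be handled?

One region's ranks are almost certainly reversed, so the two signals cancel when pooled. Real regional interaction would hardly invert grain size and earliness while participants praise the same entries.

1. Find the region where the praised entries score badly. Suspect the spreadsheet first, but check the app export too.
2. Trace about 20 original records per region through to the model input, and ask both teams whether 1 meant best, worst or the first plot.
3. If reversal is confirmed, recode that region as 4 minus the rank in your script, preserving the raw file. If typists differed, re-enter the cards.
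4. Refit, and pool once regional scores correlate positively. Heritability should recover.

If the originals are lost, establish direction from entries of known earliness or grain size, and document the correction.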